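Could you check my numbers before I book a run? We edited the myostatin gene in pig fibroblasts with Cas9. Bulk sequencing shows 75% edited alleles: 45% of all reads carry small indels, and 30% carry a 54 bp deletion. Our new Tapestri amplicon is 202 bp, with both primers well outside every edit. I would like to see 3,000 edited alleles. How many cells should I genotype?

Plan on seeing about 45% editing, your small-indel frequency alone. Droplet single-cell sequencing can substantially undercount deletions over roughly 40 bp in short amplicons, even with both primer sites intact. Your deletion leaves a 148 bp product, which may yield too few reads to be called. For diploid cells, budget 3,000 / (2 × 0.45), or about 3,350 genotyped cells, instead of 2,000. Evidence for this loss is limited, so first compare deletion lengths in a small run against bulk reads from the same culture. Return to 75% if the deletion is fully recovered.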